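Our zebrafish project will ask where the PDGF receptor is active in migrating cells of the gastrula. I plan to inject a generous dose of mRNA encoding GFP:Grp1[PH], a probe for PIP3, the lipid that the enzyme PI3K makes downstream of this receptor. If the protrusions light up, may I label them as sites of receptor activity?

Not yet. In early Drosophila embryos, this probe, strongly expressed, marks both poles even without Torso, a receptor that stimulates PIP3 production there. Should your fish cells behave similarly, you would credit the receptor with unrelated fluorescence. Image control and receptor-depleted cells identically. If the enrichment disappears, proceed. If it stays, add a membrane marker to the depleted cells and inhibit PI3K. A drop against the marker points to PIP3, and an equally enriched marker means you should normalize. With neither, try less mRNA. Label only the signal that requires the receptor.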